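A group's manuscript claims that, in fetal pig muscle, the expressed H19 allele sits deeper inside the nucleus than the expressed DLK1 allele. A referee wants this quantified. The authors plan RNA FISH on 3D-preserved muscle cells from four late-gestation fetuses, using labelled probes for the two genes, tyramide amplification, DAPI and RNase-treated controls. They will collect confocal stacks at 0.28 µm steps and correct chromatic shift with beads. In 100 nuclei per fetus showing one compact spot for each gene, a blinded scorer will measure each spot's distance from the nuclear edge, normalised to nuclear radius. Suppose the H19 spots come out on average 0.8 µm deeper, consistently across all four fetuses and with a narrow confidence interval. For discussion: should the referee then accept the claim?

The first thing I wonder is whether 0.8 µm could be optical. It is only about three axial steps, but spot centres can be located more finely than the step size, and beads correct the colour offset. Uncertainty in the DAPI edge affects both genes in the same nucleus, and that pairing also takes care of nuclear size. Blinding deals with scorer bias, and agreement across four fetuses means the result does not rest on treating 400 nuclei as independent animals. I would believe that the H19 spots are deeper.

Could I be looking at the wrong alleles? Both genes are imprinted, so one spot each is what I would expect, and RNase controls exclude hybridisation to the silent DNA copy. Selecting nuclei with both spots limits the result to cells expressing both genes, which suits the claim.

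That leaves the step from spot to gene. A single compact nuclear RNA spot usually is the transcription site, but what establishes that here? The probes are not described as intronic, so they may also detect finished transcripts. H19 makes an abundant, spliced noncoding RNA in fetal muscle, and a pool of released RNA could lie away from its locus. Tyramide adds to the ambiguity, because enzymatic deposition can turn a few molecules into a bright focus, weakening brightness as evidence of nascent transcription. RNase would erase either kind of spot. Any displacement specific to H19 RNA would also recur in every fetus, so the narrow interval cannot exclude it. I have no evidence that this happens, but it would change the conclusion, and it can be checked on a modest number of nuclei.

I am confident the result would establish a difference in RNA position, and I think the allele claim is plausible. The referee should accept it only once sequential RNA and DNA FISH on a subset shows that each spot coincides with its own locus and that those loci reproduce the depth difference.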